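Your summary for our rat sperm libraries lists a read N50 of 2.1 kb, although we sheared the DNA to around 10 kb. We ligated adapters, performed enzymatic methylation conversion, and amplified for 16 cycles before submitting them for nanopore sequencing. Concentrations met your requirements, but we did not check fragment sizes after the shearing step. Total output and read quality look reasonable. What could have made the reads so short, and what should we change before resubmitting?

The most likely cause is that PCR favored the shorter molecules. Converted DNA is uracil-containing and AT-rich, so long fragments copy poorly, and 16 cycles can let a small short fraction dominate. Good output and quality make a sequencing fault unlikely.

Start by running any retained sheared, converted and amplified material on a Femto Pulse or genomic TapeStation. Converted DNA is single-stranded, so use a denaturing gel for that sample.

- If the size drops after PCR, use a uracil-tolerant long-range polymerase with 10–15 minute extensions, and compare 60, 62 and 65 °C extension. Try 10–12 cycles and pool parallel reactions. Also try replacing half the dCTP with 5-methyl-dCTP, which can help long deaminated templates amplify without changing the conversion pattern. Its benefit for whole-genome libraries is uncertain, so run a standard-dNTP control. Tell us if you use it, since the added methylation may affect basecalling.
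- If the sheared DNA is already short or has a long tail of small fragments, shear more gently or re-extract. Sperm needs DTT and proteinase K for lysis, and bead beating should be avoided.
- If it shortens during conversion, suspect existing nicks, which only show after denaturation. Repair the DNA before ligation and mix with wide-bore tips.

Before resubmitting, remove fragments below about 5 kb both before conversion and after PCR, and pilot one or two samples. An N50 around 4–6 kb is a realistic goal. If the existing libraries contain a decent long fraction, size selection alone may rescue them.

If you can spare about 1 µg, native nanopore sequencing gives CpG methylation directly and preserves read length.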